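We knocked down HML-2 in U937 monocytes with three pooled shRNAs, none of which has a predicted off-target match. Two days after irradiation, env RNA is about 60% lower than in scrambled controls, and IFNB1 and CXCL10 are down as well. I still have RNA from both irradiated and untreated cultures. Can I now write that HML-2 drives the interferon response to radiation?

Measure about five other expressed endogenous retrovirus families first, including distant ones your hairpins do not match. HERV9NC, HERV4 and HERVK3 are reasonable starting candidates. Losing HML-2 might weaken interferon or NF-κB signaling and quiet their promoters, which no sequence search predicts. Evidence for this is limited, so check your own cells.

Use primers that cannot amplify HML-2, include no-reverse-transcriptase controls, and test each hairpin separately, with and without irradiation. Calculate 2^(−ΔΔCt) against reference genes and scrambled controls. If others fall, attribute the phenotype to reduced expression of several families after targeting HML-2.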